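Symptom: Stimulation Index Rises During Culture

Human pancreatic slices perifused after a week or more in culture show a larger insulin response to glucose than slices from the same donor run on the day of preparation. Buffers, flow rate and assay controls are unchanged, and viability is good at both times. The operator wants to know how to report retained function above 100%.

Reporting that culture improved the tissue would probably mistake a depressed starting value for a gain. Slicing transiently weakens glucose-stimulated secretion, and the usual washout does not seem to bring it back.

To fix this, take the next donor's baseline after about 24 hours of recovery, timed from delivery if the slices were shipped. Keep oxygen available by using matrix-coated, gas-permeable 35 mm dishes with three slices or fewer in 1 mL of medium containing protease inhibitors. Incubate humidified at 30 °C and exchange the medium every 8–12 hours. Follow with your normal preincubation, flush and perifusion. Normalize each fraction to mean basal insulin, then compare curve areas within the donor.

For existing results, label the reference as unrested and drop the retention percentage, because no correction factor is available. Review raw basal insulin too, since declining leakage can also raise the index.

The recovery effect is not yet widely confirmed. Verify it by perifusing consecutive slices with and without the rest.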